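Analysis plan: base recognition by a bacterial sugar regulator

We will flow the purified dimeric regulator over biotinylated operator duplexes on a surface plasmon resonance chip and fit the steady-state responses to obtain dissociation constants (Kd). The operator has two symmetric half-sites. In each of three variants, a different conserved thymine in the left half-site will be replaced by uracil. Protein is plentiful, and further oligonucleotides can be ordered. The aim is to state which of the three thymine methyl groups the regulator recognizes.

A hasty report would list every variant with a near-normal Kd as a methyl that the protein ignores, and could thereby discard a methyl-sensitive position. With purified phage 933W repressor, uracil at one operator position barely weakens binding, yet makes that half-site extremely hypersensitive to DNase I when protein is bound. C:G at the same position weakens binding more than fivefold, and methylating the cytosine restores full affinity. How widely this extends beyond that one position in vitro is not established, so we will test our regulator directly.

Why would uracil cost so little? The repressor might distort the DNA and regain the lost energy elsewhere. Alternatively, the methyl might do little in T:A and only offset a separate penalty of C:G. Both are possibilities, and the steps below are the same under either.

1. Measure Kd for the thymine and uracil duplexes under identical conditions.
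2. Wherever uracil has little effect, obtain duplexes with C:G and 5-methyl-C:G at that position, leaving the right half-site intact. These two differ only by the methyl, whereas T:A and C:G differ in several groups.
3. Measure them side by side and calculate Kd(C:G)/Kd(5-methyl-C:G). A ratio clearly above one reveals sensitivity that uracil missed. It supports recognition without proving contact, since methyls also influence stacking and DNA shape.
4. As a workable check for an altered complex, label thymine, uracil and methylcytosine duplexes at one end of one strand. Digest each with DNase I, both without protein and with saturating protein.
5. Confirm occupancy from protection of the right half-site. Differences between duplexes that arise only with protein indicate an altered complex, whose Kd we will not use to assign the methyl's native contribution.

Until the cytosine pair has been measured, we will enter any near-normal uracil result as "little net effect on affinity, methyl recognition unresolved."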